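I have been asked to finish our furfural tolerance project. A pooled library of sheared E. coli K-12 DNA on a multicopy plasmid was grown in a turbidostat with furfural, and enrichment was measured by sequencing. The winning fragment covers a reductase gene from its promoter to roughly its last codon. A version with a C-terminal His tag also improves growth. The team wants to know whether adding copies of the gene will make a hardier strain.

Have we ever tested the normal reductase? If shearing removed its stop codon, the winning plasmid makes a protein with a vector-encoded tail. The His tag changes that same end, so both could improve growth through an altered terminus.

I'll read both insert–vector junctions and translate to the first stop. Then I'll put the complete, untagged gene, with its own promoter and downstream sequence, into the same vector and grow it in furfural alongside both existing constructs and empty vector. I can recommend extra copies only if it gives comparable tolerance.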